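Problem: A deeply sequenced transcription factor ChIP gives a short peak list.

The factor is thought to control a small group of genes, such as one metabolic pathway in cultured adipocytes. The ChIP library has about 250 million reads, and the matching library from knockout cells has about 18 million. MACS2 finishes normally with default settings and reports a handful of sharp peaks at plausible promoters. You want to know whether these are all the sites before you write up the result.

Likely cause: The list may be truly short, but a ChIP roughly ten or more times deeper than its control can also lose real sites. MACS2 scales the larger library down arithmetically, which does not behave like drawing fewer reads. The complete library can return about half the peaks found in subsets near control depth. The mechanism is unknown, though duplicate removal may limit peak height while background accumulates.

Remedy:

1. Obtain the fragment length, L, from strand cross-correlation.

2. Make about five random ChIP subsets before deduplication, each at 1 to 1.5 times control depth. This is the essential step. Divide target reads by total reads to get the fraction. For 25 million out of 250 million, use `samtools view -b -s 1.1`, with a new seed before the decimal point each time.

3. Call every subset, and the complete library, against the knockout at q = 0.05. If the complete library gives fewer peaks, treat it only as a diagnostic.

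4. Call the subsets again with `-p 0.001 --scale-to large --nomodel --extsize L`. Most of the many candidates will be noise.

5. Apply irreproducible discovery rate (IDR) analysis to each pair of relaxed lists, retaining peaks that consistently pass 0.01.

6. Compare these with the default subset peaks. Agreement suggests that strict thresholds are not hiding sites. If they differ, vary the subset depth and look for a stable list.

7. Examine ChIP and knockout coverage at other pathway genes, and report weak sites found by eye separately.

Verification: Subsets inherit their library's artifacts, so confirm sites with a biological replicate or ChIP-qPCR against the knockout. A fraction of reads in peaks below 1% and a normalized strand coefficient below 1.05 are expected with sparse binding. Relative strand correlation is a better guide.

Limits: Support for this remedy is narrow and comes from an early MACS2 release, so use step 3 to measure your own loss. With balanced libraries, broad marks or thousands of sites, subsampling may only reduce sensitivity.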